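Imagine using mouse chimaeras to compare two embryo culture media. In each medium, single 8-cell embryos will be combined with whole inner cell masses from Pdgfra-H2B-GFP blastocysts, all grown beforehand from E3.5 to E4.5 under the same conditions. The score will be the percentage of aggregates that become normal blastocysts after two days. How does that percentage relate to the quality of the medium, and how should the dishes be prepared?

Each score combines the medium's effect with the starting geometry. Donors that touch the host with their endoderm usually yield normal blastocysts, about nine in ten under standard conditions. Donors that touch it with their epiblast keep their endoderm on the exterior and develop abnormally.

Taking just these two positions, let q be the fraction with endoderm inward and s be their success rate in a given medium. The score is approximately q × s, so the ratio between media is:

(q₁ / q₂) × (s₁ / s₂)

Random loading lets q differ between dishes, which can make equal media look unequal. To isolate s, bring q to one by viewing each pair under fluorescence and setting the GFP-positive side against the blastomeres.

Why do the other aggregates go wrong? The exposed endoderm layer is responsible, as late donors consisting solely of epiblast make normal blastocysts. It remains to be worked out whether endoderm polarity hinders the trophectoderm or a lone host has trouble surrounding the donor.

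The remedy is the same in both cases, so orient every donor before comparing the media.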